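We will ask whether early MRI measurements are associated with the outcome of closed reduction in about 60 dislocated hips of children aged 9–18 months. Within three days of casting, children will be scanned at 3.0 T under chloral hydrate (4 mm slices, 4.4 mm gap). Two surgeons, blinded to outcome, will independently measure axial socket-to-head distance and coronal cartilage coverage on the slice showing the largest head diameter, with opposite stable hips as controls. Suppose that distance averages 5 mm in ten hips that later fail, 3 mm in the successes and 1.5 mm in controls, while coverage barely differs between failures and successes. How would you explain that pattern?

The slices are coarse for a femoral head roughly 15–20 mm across. If the 4.4 mm is a true gap, the best slice could miss the head's centre by about 4 mm, shifting an individual distance by perhaps a millimetre. To create the group difference, however, that error would have to be larger and consistently favour hips that later fail. All hips share the protocol, slice position is essentially arbitrary, and the readers are blinded. It therefore mainly adds scatter, which averaging reduces. It could blur a small coverage difference, but is unlikely to erase a large one.

The pattern is best explained by depth of reduction. Even successful hips initially sit about 1.5 mm farther out than stable ones, and can settle in the cast. Failures sit another 2 mm out, plausibly held there by fatty pulvinar, a thickened ligamentum teres, an inverted labrum or a constricted capsule. The cartilaginous roof can cover the head similarly in both groups despite that medial gap. Incomplete seating is thus associated with failure, while early coverage discriminates poorly.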